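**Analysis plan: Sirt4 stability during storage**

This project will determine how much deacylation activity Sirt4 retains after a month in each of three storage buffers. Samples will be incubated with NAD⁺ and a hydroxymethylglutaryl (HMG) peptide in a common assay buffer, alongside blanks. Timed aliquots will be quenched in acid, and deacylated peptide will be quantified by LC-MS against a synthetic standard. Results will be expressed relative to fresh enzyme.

Sirtuin rates are commonly equated with nicotinamide release, which can overstate Sirt4's HMG removal roughly 2.5-fold. Unlike acetyl peptide, this otherwise good substrate induces unproductive NAD⁺ hydrolysis that no-peptide blanks miss, so only around 40% of that signal reflects deacylation.

Our readout, however, is the deacylated peptide itself, to which the extra hydrolysis adds nothing. We will therefore apply no coupling correction. We will adjust concentrations for quench dilution, fit the initial linear rise in product, divide by enzyme concentration and report each rate as a percentage of the fresh enzyme's rate.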